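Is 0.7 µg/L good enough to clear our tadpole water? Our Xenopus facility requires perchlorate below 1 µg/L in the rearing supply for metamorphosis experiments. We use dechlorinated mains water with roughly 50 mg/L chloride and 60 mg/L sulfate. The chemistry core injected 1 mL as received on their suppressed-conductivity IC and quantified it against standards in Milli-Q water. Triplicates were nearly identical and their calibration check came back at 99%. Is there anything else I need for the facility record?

You need a recovery figure in your kind of water, because 0.7 may really be 1.0 to 1.4 µg/L. Injecting that much mains water puts perchlorate on the tail of a massive anion peak, where it integrates poorly and can come out 30–50% short. That 99% check contained none of those salts.

Some labs see little loss, so ask the core to check. They should measure the major anions, add 1 and 5 µg/L to a similar perchlorate-free water, and compare several injection sizes. Recovery is each spike's signal divided by the same concentration's signal in Milli-Q. Rely on the 1 µg/L spike, since stronger ones understate the problem.

Divide your 0.7 by the recovery at 1 mL. If recovery is under 70%, log a probable exceedance. Then rerun at a volume that returns 85–115% with adequate sensitivity. Barium/silver/hydrogen-form cartridges can strip the interfering anions, but need their own validation below about 1.5 µg/L. For a call this close, I would get matrix-matched calibration or mass spectrometry before clearing the supply.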